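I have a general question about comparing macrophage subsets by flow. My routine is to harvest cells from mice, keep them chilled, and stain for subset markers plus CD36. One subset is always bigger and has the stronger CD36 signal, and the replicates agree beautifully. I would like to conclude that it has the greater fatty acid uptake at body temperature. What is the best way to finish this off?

Your cells were stained chilled, but your claim concerns warm cells. Twenty minutes at 37 °C is enough for MHCII-high macrophages to add surface CD36, so even a reproducible ranking can be upside down. Among naive peritoneal macrophages, dimmer MHCII+CD206+ cells take in more fatty acid than bulkier F4/80-high residents.

Make your prediction from intracellular CPT1A, TMRM signal and Cd36/Pparg transcripts, which get that pair right. Since other tissues may differ, settle it with a 20-minute BODIPY C16 incubation at 37 °C, pairing subsets by mouse, and report that ranking.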